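Uncut DNA looks like the work of a bad enzyme. Yet in chromosome-contact mapping, sound MboI digests thick tissue sections poorly and handles 10 µm ones well. It possibly struggles to diffuse through fixed tissue.

A missing band can mislead too. One acid treatment usually breaks curli, a bacterial fibre, into detectable subunits, but gut samples can need three, possibly because debris shields the fibres. Both methods register only what their reagent reaches.

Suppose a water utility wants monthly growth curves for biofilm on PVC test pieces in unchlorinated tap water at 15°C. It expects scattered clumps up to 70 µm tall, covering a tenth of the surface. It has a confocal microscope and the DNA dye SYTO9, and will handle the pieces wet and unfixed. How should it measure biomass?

Imaging would again send a reagent into packed material, where whatever goes unreached goes uncounted. The dye corresponds to the enzyme or acid, and a clump's exterior to the surrounding tissue. Even in such sparse, thin films, clumps can appear as shells, probably through poor penetration. Stained volume can then stay flat while cells multiply four- to tenfold.

Slicing or dissolving would spoil the living structure, so halve each piece. Image one half, inspecting vertical sections through the largest clumps every month. Sonicate the other for three minutes, scrape, rinse, and measure cells or intracellular ATP. If cores are dark, take the growth curve from those measurements.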